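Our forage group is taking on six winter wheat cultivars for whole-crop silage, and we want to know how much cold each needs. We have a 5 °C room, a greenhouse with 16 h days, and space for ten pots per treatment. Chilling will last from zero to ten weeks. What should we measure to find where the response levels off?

The customary choice is final leaf number, which is an indirect reading of the switch to flowering. Such readings mislead when they can stay still while the process itself changes. That happens in timothy, where cold can greatly hasten heading with hardly any change in leaf count. Timothy therefore has to be classified by heading and tiller type at a stated daylength.

Your plants, however, are winter wheat, in which the link is well established. The main shoot stops initiating leaves when its apex turns reproductive, so an earlier switch leaves fewer of them.

Go ahead and count leaves. Stagger the chilling so that all treatments enter the greenhouse together, mark main-shoot leaves as they emerge, and record the total at the flag leaf. Plot that against weeks of cold, and take the start of the plateau as saturation.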